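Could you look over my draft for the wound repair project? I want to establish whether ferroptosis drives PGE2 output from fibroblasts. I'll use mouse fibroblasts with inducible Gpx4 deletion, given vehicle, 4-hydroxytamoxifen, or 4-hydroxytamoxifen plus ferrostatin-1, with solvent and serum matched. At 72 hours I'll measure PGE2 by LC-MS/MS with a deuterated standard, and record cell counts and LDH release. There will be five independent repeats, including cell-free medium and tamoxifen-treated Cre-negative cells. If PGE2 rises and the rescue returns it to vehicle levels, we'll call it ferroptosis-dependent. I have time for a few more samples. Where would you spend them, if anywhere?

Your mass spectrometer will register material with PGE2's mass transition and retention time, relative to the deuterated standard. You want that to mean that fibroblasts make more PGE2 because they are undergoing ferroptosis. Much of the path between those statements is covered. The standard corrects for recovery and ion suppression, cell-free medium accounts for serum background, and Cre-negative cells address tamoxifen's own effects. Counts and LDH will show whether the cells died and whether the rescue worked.

What they cannot show is why PGE2 falls when ferrostatin-1 is present. You would credit the fall to prevention of ferroptosis, but could the drug lower PGE2 in healthy fibroblasts too? It traps lipid radicals and so reduces peroxide formation, and cyclooxygenase requires a little peroxide for activation. Basal synthesis could therefore drop, and your draft never gives the drug to uninduced cells.

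Imagine that vehicle reads 100 units, induction 400 and rescue 100. That looks complete. Yet if ferrostatin-1 alone read 25, induction would still be quadrupling output in protected cells, and the match to vehicle would be a coincidence. The basal effect may prove negligible, but you need to measure it to tell these cases apart.

Spend the spare samples on ferrostatin-1 without 4-hydroxytamoxifen, one per repeat, at the same concentration and with matched solvent and serum for 72 hours. Make sure those readings exceed your quantification limit. Then call the rise ferroptosis-dependent only if rescue divided by ferrostatin-1 alone is close to one and clearly smaller than induction divided by vehicle.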